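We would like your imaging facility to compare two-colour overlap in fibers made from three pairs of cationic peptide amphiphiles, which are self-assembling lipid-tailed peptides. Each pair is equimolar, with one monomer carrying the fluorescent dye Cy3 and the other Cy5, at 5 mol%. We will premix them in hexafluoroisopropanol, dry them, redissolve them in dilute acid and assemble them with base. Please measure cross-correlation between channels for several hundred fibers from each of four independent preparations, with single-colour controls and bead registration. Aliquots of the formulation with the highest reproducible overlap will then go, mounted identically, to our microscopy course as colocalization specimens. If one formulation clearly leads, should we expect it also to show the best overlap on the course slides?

Cy3 can transfer energy to Cy5 over distances of about five nanometres, and at 5 mol% labelling many dyes in a mixed fiber will be that close. This dims Cy3 and could alter the measured overlap. However, cross-correlation is normalised for overall brightness, and any remaining quenching belongs to the formulation, so it will be present on the course slides too. It gives no particular reason for the ranking to change.

Optical artefacts could create a false leader. Bleed-through adds correlation, while a chromatic offset removes it from objects as thin as these. Single-colour controls reveal the first and bead registration corrects the second. Separate fibers bundled below the diffraction limit could also appear mixed, but that would matter for a claim about molecular co-assembly. The course needs only visible overlap, which is exactly what the facility will measure.

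Assembly history deserves attention because peptide amphiphiles can become kinetically trapped. Hexafluoroisopropanol breaks up existing aggregates, acid keeps the cationic monomers charged, and base reduces their repulsion so that they assemble. The resulting mixture need not be the equilibrium state, and a different route or medium might give different sorting. Here, though, the course receives aliquots of the same material, mounted identically, and nothing described introduces heating, a solvent change or prolonged storage that would drive rearrangement.

Selecting the best of three could flatter the winner through chance. Several hundred fibers make each preparation's mean precise, and four independent preparations expose the variation between batches. A lead that is clear against that variation is unlikely to be luck. Its margin might shrink slightly on remeasurement, but a reversal would require a much larger error.

Yes, a clear and reproducible leader can be expected, with good confidence, to show the best overlap on the course slides as well. The comparison measures the required property in the same material and mounting that the students will see, so the work should go ahead as planned.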